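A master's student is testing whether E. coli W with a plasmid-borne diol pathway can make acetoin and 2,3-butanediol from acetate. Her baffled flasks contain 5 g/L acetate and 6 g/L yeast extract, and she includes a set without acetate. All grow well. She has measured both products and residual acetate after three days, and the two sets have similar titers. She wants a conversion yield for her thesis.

**Question 1. Will subtracting the control give her what she needs?**

It will give an honest yield, but one near zero. Her control correctly shows that the extract alone can explain most of the product. Getting substantial conversion requires different culture conditions.

**Question 2. What should she run next?**

She should replace the extract with one starting dose of 0.88 g/L aspartate plus vitamins, in well-buffered mineral medium with trace metals and 5 g/L acetate. Asparagine also serves, whereas glutamate is a poor substitute. A host with ldhA and adhE deleted is preferable, even in baffled flasks. She should inoculate washed cells to OD600 0.5, incubate at 30°C and retain her control.

**Question 3. How can she tell whether it worked?**

She calculates (summed diols with acetate − summed diols without) / acetate consumed, expecting around 0.05 g/g. Doubling the aspartate should raise the background while leaving net production unchanged, and production should continue once aspartate is exhausted. These checks are indirect, so proving where the carbon came from would take isotope labeling.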